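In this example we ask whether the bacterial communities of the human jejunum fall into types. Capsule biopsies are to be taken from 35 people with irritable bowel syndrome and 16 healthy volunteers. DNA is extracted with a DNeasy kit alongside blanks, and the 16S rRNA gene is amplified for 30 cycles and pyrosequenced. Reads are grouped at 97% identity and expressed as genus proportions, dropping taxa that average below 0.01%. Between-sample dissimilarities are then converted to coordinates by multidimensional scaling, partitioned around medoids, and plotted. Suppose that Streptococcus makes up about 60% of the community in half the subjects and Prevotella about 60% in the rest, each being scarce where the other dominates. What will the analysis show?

Partitioning around medoids returns groups even when none exist, so a continuous gradient could be cut into apparent types. A gradient, however, would contain intermediate subjects. Here each genus is about 60% or scarce, giving between-group Bray-Curtis dissimilarities of roughly 0.6 or more, while subjects sharing a dominant genus differ by roughly 0.4 at most. That gap exists before clustering, and ordinary amplification bias or removal of rare taxa would not erase it.

Sequencing also responds to any bacterial DNA present, and jejunal biopsies contain little. Reagent contamination would have to supply most reads, in two different patterns, to create this result. These genera are plausible upper-gut residents rather than typical dominant kit contaminants, and contamination on that scale should appear in the blanks. Swallowed oral bacteria could contribute, which limits claims about permanent colonisation but does not alter the separation.

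The analysis should show two well-separated clusters of about 25 subjects each, divided along the first scaling axis, one dominated by Streptococcus and the other by Prevotella. Silhouette width should favour two groups. These would be real compositional types in the sampled material, with any association with irritable bowel syndrome requiring a separate comparison.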